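To find out what abdominal macrophages do, researchers kill them by injecting clodronate liposomes into a mouse's body cavity. Even small doses reach the circulation and destroy most of the liver's macrophages too. In general, treated minus untreated measures everything that a treatment disables, including things it was never aimed at.

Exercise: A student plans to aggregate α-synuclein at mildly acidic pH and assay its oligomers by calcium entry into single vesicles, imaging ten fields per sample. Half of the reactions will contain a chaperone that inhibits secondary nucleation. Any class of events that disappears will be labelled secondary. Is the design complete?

Solution: The chaperone corresponds to the liposomes, and fibril surfaces to the abdominal cells. The unintended casualties could be oligomers already in solution, which would then be labelled secondary whatever their source.

This needs checking for α-synuclein, but it happens with Aβ42. There, the population most sensitive to the chaperone BRICHOS is mainly primary, and the real secondary product is only partly suppressed. A loss too large for the change in kinetics therefore suggests neutralisation, which the student should test by adding chaperone to preformed aggregates. To establish origins, she should track each class from early lag to plateau, seed with about 2% fibrils, and try an unrelated inhibitor. A secondary class should follow fibril growth, prevail in seeded reactions and decline with both inhibitors.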